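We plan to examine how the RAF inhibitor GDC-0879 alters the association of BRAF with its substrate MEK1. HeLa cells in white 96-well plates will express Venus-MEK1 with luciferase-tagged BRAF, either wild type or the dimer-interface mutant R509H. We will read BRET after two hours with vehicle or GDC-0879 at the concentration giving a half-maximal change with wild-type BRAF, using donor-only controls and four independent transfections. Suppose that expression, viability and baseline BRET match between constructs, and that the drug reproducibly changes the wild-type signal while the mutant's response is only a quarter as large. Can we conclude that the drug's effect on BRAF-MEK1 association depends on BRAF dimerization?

Matched expression, viability and baseline BRET make it unlikely that the mutant responds weakly because it is scarce, toxic or unable to bind MEK1. Donor-only controls account for luciferase bleed-through, and a reproducible fourfold difference across four transfections is unlikely to be noise. Two hours should also be ample for a permeable inhibitor to enter the cells.

The concentration is more consequential, because a half-maximal dose leaves the response sensitive to changes in potency. For a simple saturation curve, the fractional response is C/(C + EC50). Wild type gives 0.5, and the mutant gives a quarter of that, or 0.125 of the wild-type maximum. This could reflect a fourfold smaller maximum, but it follows equally from an unchanged maximum with a sevenfold higher EC50. With a Hill slope of two, a shift of only about 2.6-fold would suffice.

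A sevenfold change in affinity corresponds to about 1.2 kcal/mol, well within the reach of one substitution. Arg509 lies at the end of the αC helix, and GDC-0879 favours the conformation with that helix inward. R509H could therefore weaken drug binding, either through loss of dimerization or through a local conformational effect. Baseline BRET, measured without drug, cannot exclude either. The mutant might then carry less inhibitor at the chosen dose, while each occupied molecule changes its association with MEK1 just as wild type does, with no dimer required.

The result thus shows that R509H reduces the response at this concentration, and attributing that to a requirement for dimerization risks mistaking lower occupancy for a lost mechanism. Both constructs should instead be compared over full concentration-response curves extending to saturation. A right-shifted curve reaching the same plateau would indicate that the interface affects potency, whereas a clearly lower plateau would support a role for the dimer interface in the effect of bound drug.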